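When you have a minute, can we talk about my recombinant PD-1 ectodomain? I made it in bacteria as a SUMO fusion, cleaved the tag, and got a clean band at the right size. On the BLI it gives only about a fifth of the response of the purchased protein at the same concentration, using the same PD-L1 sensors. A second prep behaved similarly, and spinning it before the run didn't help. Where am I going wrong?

My best bet is that much of your PD-1 is misfolded, but first check that the purchased protein is a fair comparison. These are the causes I'd consider:

- The disulfide may not have formed. Ordinary E. coli cytoplasm is reducing, and SUMO can keep misfolded protein soluble, so a clean band proves little. SHuffle cells at 16 to 20 °C may help, but refolding is the established route.
- The standard may simply give more signal. An Fc fusion is much heavier and binds bivalently, which could explain the whole gap, and even monomeric mammalian PD-1 carries substantial glycan mass. Check the datasheet and compare against a monomer at equal molarity.
- The unpaired Cys93 in human PD-1 may be forming dimers or scrambled disulfides, which spinning won't remove. The usual fix is the C93S mutation.

To separate these, run reducing and nonreducing gels, adding 20 mM N-ethylmaleimide to the nonreduced sample before SDS. Oxidized monomer usually runs slightly faster, while covalent oligomers disappear on reduction. Ellman's assay in guanidine should give about one thiol per molecule with Cys93 present, or three if fully reduced.

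Then isolate the monomer by size exclusion and titrate from about 0.5 to 50 µM, subtracting a reference sensor and fitting the plateau responses. Monomeric PD-1 binds weakly, so a KD of several micromolar with fast dissociation means your protein is fine, whatever the signal height. Much weaker apparent binding suggests a small active fraction.

If folding is the problem, express the C93S domain without SUMO as inclusion bodies and dissolve them in 6 M guanidine with 5 mM DTT. Dilute to below 0.1 mg/mL in cold 100 mM Tris at pH 8, with 0.4 M arginine, 2 mM EDTA, 5 mM reduced and 0.5 mM oxidized glutathione. Leave it overnight, dialyze, and collect the monomer by size exclusion, keeping reductants out of the final buffers. If that fails, or you need glycans for antibody work, secrete it from HEK293 cells.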